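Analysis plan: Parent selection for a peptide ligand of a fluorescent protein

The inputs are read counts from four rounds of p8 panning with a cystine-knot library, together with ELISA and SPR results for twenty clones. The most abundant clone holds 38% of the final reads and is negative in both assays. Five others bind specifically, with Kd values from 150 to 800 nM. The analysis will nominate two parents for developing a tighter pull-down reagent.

We will rank the confirmed binders by Kd and advance the best two. A dominant, assay-negative clone merits provisional rescue when all hits bind at tens of micromolar or worse, because avidity can enrich useful parents below assay detection limits. Here, suitable nanomolar parents already exist, so the abundant clone will be archived without further mapping. The chosen pair will go directly to p3 for a binding check, soft randomization and selection. Several descendants will then be compared with their parents by SPR as folded synthetic peptides.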